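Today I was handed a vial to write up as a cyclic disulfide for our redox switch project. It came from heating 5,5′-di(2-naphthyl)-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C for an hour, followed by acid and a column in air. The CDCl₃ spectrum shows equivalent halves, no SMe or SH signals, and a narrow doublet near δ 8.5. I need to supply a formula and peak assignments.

That narrow doublet is suspiciously far downfield for a twisted disulfide. It suggests the bay protons of a planar dibenzothiophene, which this 2,2′ substrate can form by expelling one sulfur. Symmetry and missing SH signals fit either compound. Ring closure is my leading candidate, but precedent is thin, so I will count sulfurs by soft-ionization accurate mass before considering oxidation state. Relative to the starting material, a loss of 62.019 means dibenzothiophene, 30.047 means disulfide, and 28.031 means dithiol. If fragmentation could explain the loss, I will add sulfur analysis.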